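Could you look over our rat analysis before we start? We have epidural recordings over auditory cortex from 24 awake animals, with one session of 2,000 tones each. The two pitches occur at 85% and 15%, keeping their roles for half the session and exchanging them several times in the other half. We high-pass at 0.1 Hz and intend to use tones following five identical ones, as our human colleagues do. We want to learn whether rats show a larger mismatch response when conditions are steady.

The main change I recommend is to require two identical preceding tones instead of five.

A minimum run of k gives about N(pᵏq + qᵏp) deviants. With N = 1,000 per half, p = 0.85 and q = 0.15, five gives about 67 and two gives about 128, before losses to reversals and movement. The smaller number could show a convincing mismatch yet miss its subtler change with context, especially with drift left in.

1. Register two as the primary minimum and five as a sensitivity check.
2. In both halves, label qualifying pitch changes as deviants and third tones of runs as standards.
3. Keep your filter, and tally clean trials per cell for each rat.
4. Choose the time window beforehand from rat responses, which are earlier than human ones.
5. Estimate steady minus changing mismatch under both rules, and again with run lengths matched, because adaptation could mimic a context effect.

This advice rests on limited human evidence, and two may not be optimal for rats. Similar estimates with tighter intervals under two would support it.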